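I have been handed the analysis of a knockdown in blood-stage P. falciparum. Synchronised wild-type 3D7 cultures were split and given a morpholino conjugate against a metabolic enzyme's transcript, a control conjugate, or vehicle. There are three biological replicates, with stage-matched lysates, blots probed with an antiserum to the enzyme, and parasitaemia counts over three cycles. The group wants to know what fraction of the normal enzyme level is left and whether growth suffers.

My first question is whether the control cultures represent normal expression. They might not if this were an HA-glmS line, because putting a cassette into a locus can shift its output even without inducer. I would then need the unmodified parent alongside it. These cultures are wild-type 3D7, however, and the knockdown reagent was simply added to the medium. Nothing was inserted at the locus, so the ordinary treated-to-control comparison answers the question.

Here is my order of work.

1. I will check that the bands are unsaturated and within the antiserum's linear range, then subtract background.
2. I will normalise each band to a parasite loading control, so that a smaller harvest does not pass for a knockdown.
3. I will compare the control conjugate with vehicle for both enzyme level and growth. Any difference would point to an effect of the delivery chemistry, which I would need to report separately.
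4. Provided those controls agree, I will calculate the fraction left as targeting conjugate / control conjugate within each replicate. Percent depletion is 100 × (1 − fraction left). I will show the three values, their mean and an interval.
5. I will calculate multiplication per cycle from the parasitaemia counts, allowing for any dilutions, and compare the same groups across all three cycles.
6. I will put the growth result beside the depletion estimate. Slower growth would support a requirement for the enzyme, although I would want a second, non-overlapping morpholino to confirm specificity. Unchanged growth would mean that the remaining amount is enough under these conditions for as long as the depletion lasted. It would not show that the enzyme is dispensable.

I can start with the data in hand and label the axis as a fraction of the wild-type level.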